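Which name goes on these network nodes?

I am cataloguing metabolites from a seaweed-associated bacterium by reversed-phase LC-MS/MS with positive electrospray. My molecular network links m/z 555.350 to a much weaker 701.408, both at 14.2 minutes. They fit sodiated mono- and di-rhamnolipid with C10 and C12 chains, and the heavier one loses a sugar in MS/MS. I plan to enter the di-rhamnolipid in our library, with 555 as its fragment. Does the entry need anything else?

Hold that entry, because you may have the relationship backwards. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably when rhamnose freed in the source attaches to intact molecules. Such an ion has the right formula, loses sugar on fragmentation and can join a network, so none of those observations shows that your bacterium made it.

Overlay the two extracted ion chromatograms. On C18, a real di-rhamnolipid normally has its own, earlier peak. If 701 appears only beneath the dominant 555, with the same apex and shape, you have one compound, provisionally the mono-rhamnolipid. See whether your other congeners behave alike and whether the pairing survives a second separation.

Real di-rhamnolipids do shed rhamnose, and the evidence for addition is narrow, so test the direction. Compare retention with standards of both classes, and inject pure mono-rhamnolipid at a similar concentration to see whether your source creates the heavier ion.

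Until then, if the traces match, enter a putative mono-rhamnolipid and annotate 701 as a probable source artifact.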